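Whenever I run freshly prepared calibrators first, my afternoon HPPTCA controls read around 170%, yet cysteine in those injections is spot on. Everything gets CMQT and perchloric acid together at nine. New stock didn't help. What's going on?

Most likely your calibrators are being injected before their HPPTCA has finished labelling. Cysteine reacts with CMQT within minutes, whereas HPPTCA's sulfur is locked in a ring. Acid probably opens it, letting leftover CMQT label it over about five hours at room temperature. Your morning calibration slope is therefore too shallow, so fully reacted afternoon controls read high. New stock wouldn't change that.

Hold every calibrator, control and sample for five hours at room temperature after adding acid, so start injecting at about two. The derivative is then stable for at least 48 hours, so you can also prepare the day before. Don't chill, neutralize or remove excess CMQT during the hold. If CMQT and acid literally go in together, allow five minutes of labelling near neutral pH first for the thiols.

Timing may vary with your conditions, so inject one control immediately, then hourly and again the next day. It should climb and level off. Include an aged reagent blank and unspiked matrix, since the other candidate is a by-product growing under the peak. Endogenous HPPTCA will rise too, but if the reagent blank grows, or spiked and unspiked matrix gain the same area, try a shallower gradient to separate the interference.

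Repeat the affected HPPTCA measurements from fresh aliquots, as the bias will vary with injection time.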